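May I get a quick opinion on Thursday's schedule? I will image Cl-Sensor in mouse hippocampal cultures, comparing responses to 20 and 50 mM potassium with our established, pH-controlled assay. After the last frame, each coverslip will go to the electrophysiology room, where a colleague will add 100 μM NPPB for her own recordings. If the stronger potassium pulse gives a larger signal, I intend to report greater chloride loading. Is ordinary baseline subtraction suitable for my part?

Yes, it is. Baseline subtraction becomes misleading when a chloride channel blocker is on the cells during imaging. NPPB lifts the resting signal in cultured hippocampal neurons, and a few cells tested in low chloride, without pH monitoring, point to a real chloride gain. Subtracting that shift would conceal it.

Your neurons first meet NPPB in another room, after acquisition has finished. Whether the drug acts on voltage, extrusion, pH or the optics, it cannot affect frames that are already saved.

Follow your established assay. Subtract the background from each channel, calculate the ratio for each cell, and take the peak during each potassium pulse minus the mean just before it. Average the cells within each coverslip, then compare the two concentrations across coverslips. High potassium raises the sensor signal in these cultures, consistent with chloride entering when the membrane is positive to its reversal potential.

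Keep Thursday's schedule as written, and report a larger response at 50 mM as greater chloride loading.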